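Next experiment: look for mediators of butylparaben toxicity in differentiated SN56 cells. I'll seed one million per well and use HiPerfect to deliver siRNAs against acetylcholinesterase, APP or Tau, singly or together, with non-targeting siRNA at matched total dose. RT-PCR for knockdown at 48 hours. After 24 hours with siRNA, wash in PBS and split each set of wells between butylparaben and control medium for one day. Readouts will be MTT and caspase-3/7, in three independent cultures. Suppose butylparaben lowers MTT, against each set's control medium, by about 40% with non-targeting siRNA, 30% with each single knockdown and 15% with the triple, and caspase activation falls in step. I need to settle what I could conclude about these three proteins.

Silencing could itself alter survival, but each set is compared with its own control medium and total siRNA is matched, so a simple baseline shift divides out. To mimic the triple's protection, knockdown would have to eliminate most of the susceptible cells beforehand, roughly 30% of the culture. That would be evident in the untreated wells' raw MTT and is unlikely to be hidden.

Timing also matters. Exposure spans 24 to 48 hours after transfection, and washing does not remove internalized siRNA. APP turns over within hours, whereas Tau and acetylcholinesterase can persist for a day or more. With an illustrative two-day half-life, at least half the protein would remain throughout exposure. Incomplete depletion would tend to understate a contribution, however, and would not create protection.

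A million cells per well could approach MTT saturation, depending on well size. This would compress losses in all sets, and any thinning by knockdown would tend to make the loss look larger. The parallel fall in caspase activation also argues against a purely metabolic artefact.

The result would support acetylcholinesterase, APP and Tau each contributing to butylparaben-induced apoptotic death in these cells, assuming knockdown is confirmed. Each knockdown removes about a quarter of the MTT loss and the triple about 60%. Its 25-point rescue is near the additive 30 points, so it establishes neither synergy nor pathway order. The remaining loss could reflect residual protein or other mechanisms. Immunoblots and second siRNA sequences would strengthen the individual assignments.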